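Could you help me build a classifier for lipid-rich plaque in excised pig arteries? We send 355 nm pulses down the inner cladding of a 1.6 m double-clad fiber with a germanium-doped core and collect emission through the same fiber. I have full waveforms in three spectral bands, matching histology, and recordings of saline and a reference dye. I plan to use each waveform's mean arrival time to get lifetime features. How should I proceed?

Fix the features before training. Your fiber fluoresces in the artery's bands, so whole-waveform lifetimes would make dim sites look short-lived. That glow comes mainly from the launch end as an early burst, and arterial emission follows one round trip later, about 16 ns here. Keep only the signal from the intervening valley onward, covering five to seven lifetimes. Subtract the baseline, take the centroid, and subtract each band's dye-calibrated instrument delay. This separation has had little testing, so confirm that saline is flat within your window. Then train on those lifetimes.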